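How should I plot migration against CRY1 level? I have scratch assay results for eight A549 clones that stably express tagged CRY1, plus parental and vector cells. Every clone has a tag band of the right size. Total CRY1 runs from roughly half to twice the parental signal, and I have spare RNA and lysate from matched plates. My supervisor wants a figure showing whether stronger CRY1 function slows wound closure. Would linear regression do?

Most people would drop the clones below parental and regress closure on band intensity. Both moves assume that more CRY1 function means more CRY1 protein. However, the transgene shuts down endogenous CRY1 along with the PER proteins that guard it against degradation. Even with a large excess of transcript, a strongly repressing clone could land at the bottom of your axis.

Put target repression on that axis instead. Run DBP qPCR on all eight, with replicates and a stable reference outside glycolysis, such as TBP. Relative expression is 2^(−ΔΔCt), so ΔΔCt against parental cells gives you log2 repression. Accept clones whose repression reproducibly exceeds control scatter, without looking at their migration. Plot closure against that value, one point per clone, and show the controls.

Use your lysates to confirm that endogenous CRY1, PER1 and PER2 go down and BMAL1 goes up. The fall in total protein is not widely documented, so check your low clones for silenced CRY1 mRNA or an obscured epitope too. In the legend, write "activity" rather than "overexpression."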